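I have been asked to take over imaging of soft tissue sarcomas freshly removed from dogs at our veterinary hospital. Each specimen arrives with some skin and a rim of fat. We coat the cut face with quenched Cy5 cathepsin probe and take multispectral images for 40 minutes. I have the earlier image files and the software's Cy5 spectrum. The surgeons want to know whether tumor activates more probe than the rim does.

What catches my eye is that nothing gets rinsed off. Intact probe is still glowing on that uneven surface, and a lone Cy5 reference will call most of it activation. It will also run into crevices over time, which defeats first-frame subtraction.

Its spectrum may be distinct, so I need to measure it. On the next specimen I will record autofluorescence and bare stage first. With the same settings, I will capture intact probe on the skin the moment it is applied, then activated probe on tumor at its peak. After subtracting the corresponding autofluorescence from both, I can unmix with all four spectra, allowing only nonnegative weights. My readout will be summed activated signal, less its pre-probe value, per treated area.

I cannot assume this works in dogs. I want normalized spectra that differ beyond replicates, little activated signal on skin, and suppression by inhibitor. Dropping the intact term will show how much it matters. If the forms will not separate, I will use one spectrum with baseline subtraction and keep the inhibitor control.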